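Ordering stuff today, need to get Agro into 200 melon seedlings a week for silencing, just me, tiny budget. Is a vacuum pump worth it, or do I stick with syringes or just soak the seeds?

Try soaking before buying a pump. It's cheapest, saves hours and can beat injection in melon.

- Soak sprouted seeds in induced Agro for 24 hours in the dark at 20–23 °C, radicles partly exposed. Start at OD600 0.4, since leaf infiltration densities near 1.0 can sharply reduce silencing in a long soak.
- Order a box of needleless 1 mL syringes. Cotyledon infiltration is the fallback, at roughly three to four hours per 200.
- If soaking disappoints, buy a small pump (unless you have house vacuum), a vacuum-rated plastic desiccator, a gauge, a bleed valve and a trap flask. Submerge peeled, just-sprouted seeds at OD600 about 0.5, pull roughly 70–80 kPa below atmospheric for five minutes, and release slowly.

Before scaling up, compare soaks at 0.2, 0.4 and 0.6 with injection on 20 plants each with a PDS construct, since varieties and vectors differ. Count bleached plants per seed started, so losses count too.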